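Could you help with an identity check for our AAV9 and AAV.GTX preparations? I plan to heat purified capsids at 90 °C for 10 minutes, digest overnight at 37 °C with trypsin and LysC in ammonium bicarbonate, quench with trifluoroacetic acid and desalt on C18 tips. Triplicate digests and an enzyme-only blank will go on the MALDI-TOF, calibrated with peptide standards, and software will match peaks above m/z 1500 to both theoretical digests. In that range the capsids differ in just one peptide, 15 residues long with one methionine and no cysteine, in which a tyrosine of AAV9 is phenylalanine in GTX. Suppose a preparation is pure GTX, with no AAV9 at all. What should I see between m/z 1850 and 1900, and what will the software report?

The two masses are the place to start. Tyrosine and phenylalanine differ by one oxygen atom, so the GTX peptide is 15.995 Da lighter than its AAV9 counterpart. Oxidising methionine to the sulfoxide adds exactly one oxygen. Oxidised GTX peptide and unmodified AAV9 peptide therefore have the same elemental formula, and no improvement in calibration or resolution can separate them.

Would enough oxidise to matter? Heating, overnight incubation in aerated buffer and drying on the target all give it the opportunity. As a rough estimate, a few percent to a few tens of percent could convert, whereas a strong peptide needs only around a percent or a few percent to give a satellite that gets picked. Trace peroxide in any formulation surfactant could add more. Your triplicates will share this chemistry, and the enzyme-only blank lacks the peptide, so neither will expose it.

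Assuming the diagnostic pair falls in your window, expect the GTX peak plus a second, usually weaker, isotope cluster 16 Da higher, exactly at the AAV9 position. The software will probably match both, reporting AAV9 alongside GTX or an ambiguous identity even though the preparation is pure. Allowing variable methionine oxidation will only give the upper peak two equally good assignments. The lower peak does support GTX, but the upper one cannot establish AAV9 contamination.

To resolve it, fragment the upper peak by MS/MS. Methionine sulfoxide gives a characteristic 64 Da loss, and fragments containing only one of the two residues locate the oxygen. Because that loss does not exclude some AAV9 underneath, use LC-MS/MS, which should separate the two peptides, if you need to rule out a mixture. A known pure GTX digest run alongside will show your usual oxidation level, and a shorter digest with fresh reagents should reduce it.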